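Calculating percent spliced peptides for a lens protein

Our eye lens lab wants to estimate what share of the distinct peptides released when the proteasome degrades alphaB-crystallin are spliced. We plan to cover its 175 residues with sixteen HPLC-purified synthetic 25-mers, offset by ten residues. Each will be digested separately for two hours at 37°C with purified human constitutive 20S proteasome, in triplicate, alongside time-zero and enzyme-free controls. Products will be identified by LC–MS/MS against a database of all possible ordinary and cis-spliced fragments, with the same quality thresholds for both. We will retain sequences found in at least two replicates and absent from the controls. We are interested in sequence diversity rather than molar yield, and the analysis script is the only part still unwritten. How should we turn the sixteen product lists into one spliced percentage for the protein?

Your 25-mers overlap by fifteen residues, so the same product can appear in more than one list. Adding the counts or averaging sixteen percentages would give those sequences extra weight, and probably unevenly, since ordinary fragments are likely to recur more readily than spliced ones. For sequence diversity, each sequence should count once.

Pooling alone leaves a bigger problem, though. Your substrates have 32 ends, and only two correspond to the ends of alphaB-crystallin. A product that retains one of the other thirty got that boundary from the synthesizer, whereas releasing it from the protein would require a cut that might never happen. This affects both classes, but it could particularly inflate splicing, because a substrate's free amino terminus is an abundant, ready-made partner for ligation. Your controls cannot remove these products, since the proteasome really does make them.

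The controls do address synthesis impurities already present and spontaneous breakdown, and purification reduces the chance that a faulty substrate gets cut into something that looks spliced. Replication limits sporadic identifications, and separate digests prevent splicing between different 25-mers. Differences in ionization matter less than they would for molar yield, although you are still counting only what is detectable.

I would have the script apply your replicate and control filters, then map every product onto its own substrate. Discard an occurrence if it uses an artificial substrate end, applying that rule to ordinary peptides and to both pieces of spliced ones, while allowing the true residues 1 and 175. A sequence stays if another substrate yields it without an artificial end. Then pool the survivors and deduplicate, treating leucine and isoleucine as identical and calling anything explainable as a contiguous fragment ordinary. Your percentage is 100 times the number of distinct spliced sequences divided by the number of all distinct sequences remaining.

I am fairly confident that this is the most defensible single figure from your design, but report it as an estimate from overlapping peptides spanning the protein. Short substrates cannot reveal splicing between distant segments, and they may be cut differently from the intact chain, so the value for full-length alphaB-crystallin could lie on either side of it.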